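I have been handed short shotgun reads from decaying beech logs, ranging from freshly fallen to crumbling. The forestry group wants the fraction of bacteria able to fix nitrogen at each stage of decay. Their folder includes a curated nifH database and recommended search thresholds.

Fragments of other proteins can pass those thresholds, so nifH alone might inflate the fraction or reverse its trend. I'll also count its required partners, nifD and nifK. For each, prevalence is (hits ÷ length ÷ mean copies per carrier) divided by the mean hits per length of universal single-copy genes. All three must agree in size, source lineages and direction across decay stages before I claim a pattern. Otherwise I'll recount using shared lineages. If the gap survives, I'll list every estimate, tentatively preferring the lower ones with believable taxonomy.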